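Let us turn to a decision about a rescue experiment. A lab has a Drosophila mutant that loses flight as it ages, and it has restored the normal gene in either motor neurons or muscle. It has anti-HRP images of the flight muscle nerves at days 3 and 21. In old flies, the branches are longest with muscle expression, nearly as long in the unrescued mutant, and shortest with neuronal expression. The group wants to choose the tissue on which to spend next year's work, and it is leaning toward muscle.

Notice that the unrescued mutant already has long branches. If the sick animal scores well on your measure, a high score cannot demonstrate rescue. HRP stains neuronal membrane regardless of the state of its synapses, and in aging mutants that fly poorly, the arbor often stays the same size or expands as synaptic proteins disappear. Those shorter branches with neuronal expression might be closer to normal, or they might be damaged. Length cannot tell us.

So before choosing a tissue, age the flies again, including the background stock and the driver and transgene controls. At both ages, stain for HRP together with Synapsin, on the presynaptic side, and dPak, on the postsynaptic side. Give the primary antibodies 48 hours at 4°C. Sample an identical volume each time, such as thirty 1 µm slices from the anterior surface of fiber D, at 63× with 2.5× zoom.

Now trace the branches and mark the boutons while looking only at HRP. If you let Synapsin guide you, you will overlook the very boutons that need rescuing. Fix thresholds from young controls, and for each marker take 100 times the positive boutons divided by all boutons. These two percentages should drive the decision.

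Also calculate density, 1,000 times the bouton count divided by length in micrometers, and keep the raw count, since extra length dilutes density. Test length for change either way. Then use genotype-by-age interactions to ask which rescue slows marker loss relative to its matched mutant control, and how closely it approaches the healthy background.

Pursue the tissue where restoring the gene preserves the markers, and check flight at both ages, because staining and function can disagree. The evidence for this approach comes from few animals and alleles, so run a pilot to size the effect before you commit a year.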